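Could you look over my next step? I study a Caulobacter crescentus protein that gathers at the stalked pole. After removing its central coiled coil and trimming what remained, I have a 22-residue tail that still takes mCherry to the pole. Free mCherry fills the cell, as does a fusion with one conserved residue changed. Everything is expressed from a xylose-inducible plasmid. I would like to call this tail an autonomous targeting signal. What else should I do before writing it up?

Retest the tail on a strictly monomeric fluorescent protein, alongside dimerizing versions of that same protein. Despite its reputation, mCherry appears to self-associate weakly, so it could be doing your deleted coiled coil's job. Both of your controls would still be diffuse, because neither has a working tail.

1. Make three superfolder GFP fusions with identical linkers and orientation: monomeric V206K, dimerizing V206A and dimerizing N149Y.
2. Express each tag alone, and confirm that the full-length protein reaches the pole with V206K.
3. Adjust xylose until a blot shows similar amounts of intact fusion, since higher concentrations favor pairing.
4. Divide cells with polar foci by all fluorescent cells, counting about 100 in each of three cultures.

The V206K fusion decides your claim. If it localizes, the tail needs no added dimerizer, though it might pair by itself. If only V206A and N149Y localize, with the free tags diffuse, write "sufficient when dimerized." If mCherry alone works, report tag dependence of unknown cause.

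Direct evidence for this problem is limited to one peptide in E. coli, so let these constructs tell you whether it applies in Caulobacter.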